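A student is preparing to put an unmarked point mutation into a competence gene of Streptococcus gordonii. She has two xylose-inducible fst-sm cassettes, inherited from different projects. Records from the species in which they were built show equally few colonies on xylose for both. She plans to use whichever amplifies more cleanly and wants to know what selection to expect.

**How do such counts arise?** One cassette allele is plated in one host with and without inducer. The ratio describes only that combination.

**Are her cassettes interchangeable?** They may differ a thousandfold after transfer. In S. gordonii, XylR(A7T) selects, whereas XylR(A7S) essentially fails. This rests on one strain, so she must check hers.

**What should she do?** She should sequence both, favor A7T, and compare them at her locus. Uninduced CFU/mL divided by induced CFU/mL should reach 1,000, with normal uninduced growth. A ratio near one calls for another variant.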